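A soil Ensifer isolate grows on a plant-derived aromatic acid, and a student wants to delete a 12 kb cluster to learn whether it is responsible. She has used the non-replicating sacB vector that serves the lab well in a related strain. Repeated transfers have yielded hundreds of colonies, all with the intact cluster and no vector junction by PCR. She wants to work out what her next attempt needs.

Expected recombinants roughly equal donor-bearing cell generations multiplied by the crossover rate. Counterselection raises neither factor, and screening cannot find absent recombinants. Replication should greatly increase the first factor, so use a replicating donor.

Resistance then stops proving integration. Therefore, put FRT-flanked resistance and GFP between the arms, with sacB and a red chromoprotein outside. Grow transformants without antibiotics to permit plasmid loss, plate on sucrose plus the cassette's antibiotic, and pick green, non-red colonies. Yields are unestablished, so verify candidates by PCR from outside both arms before excising the cassette with Flp.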